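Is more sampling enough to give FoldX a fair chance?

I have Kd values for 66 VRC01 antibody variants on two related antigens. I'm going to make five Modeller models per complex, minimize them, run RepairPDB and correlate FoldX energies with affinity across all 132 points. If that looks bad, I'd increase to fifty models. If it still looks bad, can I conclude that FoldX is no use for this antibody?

No. Spend that computing time on Rosetta models. On VRC01 variants with two related antigens, they roughly double FoldX's correlation with affinity relative to Modeller, and the gap survives minimization, repair and averaging. Which part of the building protocol is responsible remains unclear.

Also split those 132 points by antigen. In this system, score offsets between antigens are much larger with Modeller, and pooling can turn a positive correlation negative.

Choose 50 or so variants from tightest to weakest, saving the remainder. Give both builders the same template and apply the same minimization and RepairPDB afterwards. Average ten models per complex and correlate with ΔG = RT ln Kd. For VRC01, ten capture most of what twenty offer, so add the second ten only if correlation is still rising with model count.

Next, repeatedly draw variants with replacement and recompute the difference between builders to get a confidence interval. Add variants if it is indecisive. Should the difference prove small, stay with the cheaper builder, and try another score if both are poor. If it is clear, take the winning builder together with FoldX and confirm on the saved variants.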